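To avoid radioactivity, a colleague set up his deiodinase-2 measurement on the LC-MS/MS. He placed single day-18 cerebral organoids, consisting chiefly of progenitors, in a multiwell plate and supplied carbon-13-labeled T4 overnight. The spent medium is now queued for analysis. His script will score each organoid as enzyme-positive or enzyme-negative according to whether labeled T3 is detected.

The script could score active organoids as negative. Whatever the detector, medium misses T3 that is degraded or, as is suspected for progenitors, kept inside cells.

He should sonicate pooled organoids and incubate the material at 37°C with labeled T4, 20 mM dithiothreitol and, initially, 10 nM unlabeled T3 to compete for deiodinase-3. After 1–3 hours, he should extract the full reaction with methanol and quantify labeled T3, which its mass distinguishes from the competitor. Once sensitivity and linearity are verified, he can report blank-subtracted pmol per mg protein per hour.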